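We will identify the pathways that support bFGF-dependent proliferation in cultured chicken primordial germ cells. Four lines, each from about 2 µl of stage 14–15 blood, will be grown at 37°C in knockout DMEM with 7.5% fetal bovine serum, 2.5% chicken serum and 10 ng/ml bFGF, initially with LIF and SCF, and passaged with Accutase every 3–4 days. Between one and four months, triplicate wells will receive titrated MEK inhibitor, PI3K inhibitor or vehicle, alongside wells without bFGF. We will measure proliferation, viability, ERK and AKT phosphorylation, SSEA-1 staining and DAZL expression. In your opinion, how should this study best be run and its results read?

After months of culture and Accutase passaging, these cells might migrate to the gonads less well than native PGCs. That would matter for making germline chimeras, but your question concerns proliferation in culture. Treated and control wells share the same history, and SSEA-1 and DAZL check germ cell identity, so a migration assay would not change the interpretation.

Run the study as planned. Compare treatments within each line at the same passage, with equal seeding density, serum and vehicle, and treat the four lines as your biological replicates. Measure phospho-ERK and phospho-AKT against total protein within roughly an hour of treatment, then follow cell numbers, viability and markers over several days.

If bFGF withdrawal lowers ERK phosphorylation and proliferation, and MEK inhibition reproduces this at doses that preserve viability, MEK/ERK supports bFGF-dependent proliferation. Read PI3K/AKT the same way. If PI3K inhibition slows growth but AKT phosphorylation is unaffected by bFGF, it is probably a parallel requirement. Fewer cells with reduced viability indicate a survival role, while marker loss suggests differentiation.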